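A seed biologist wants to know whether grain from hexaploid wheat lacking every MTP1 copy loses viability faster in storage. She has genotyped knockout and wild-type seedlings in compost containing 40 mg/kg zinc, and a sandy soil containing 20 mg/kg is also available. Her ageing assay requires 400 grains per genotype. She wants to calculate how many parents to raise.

The number of parents is N = 400/(F × p), where F is florets per plant and p is the fraction setting grain. Borrowing p from normal wheat fails, for the following reason.

Zinc delivered to flowers is roughly what travels up the stem minus what the nodes retain. Losing MTP1 removes that buffer, so ordinary compost approximately triples floral zinc and disables anthers and carpels alike. Thus p is zero, and no N suffices. The sandy soil restores height, yet selfed p remains zero.

Since retention is lost, supply must fall drastically. Supply has three sources, and each implies a step.

1. Adhering compost carries zinc, so wash the seedling roots bare.
2. Soil releases zinc, so substitute equal volumes of sand and perlite.
3. Feed adds zinc, so give complete nutrients with only 0.005 µM ZnSO₄, thrice weekly until ripe.

Treat the controls identically, so that parental nutrition does not confound storage life. Their grain count then approximates F × p. This rescue has little replication behind it, so verify knockout seed set before scheduling the assay.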